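How can busy hair cells give almost no signal? I have been reading about chinchilla ears, where one tone suppresses the electrical response to another. Nearly matching tones pick out cells whose currents are out of step and largely cancel at the electrode. Evidently a quiet sum can have very active contributors.

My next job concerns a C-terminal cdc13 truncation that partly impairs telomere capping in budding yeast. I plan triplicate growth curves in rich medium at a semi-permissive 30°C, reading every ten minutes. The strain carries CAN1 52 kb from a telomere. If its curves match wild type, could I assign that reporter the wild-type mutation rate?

A growth curve is also a sum, in which a small group hardly registers. My plate reader corresponds to the electrode, though cells with extensive strand loss would be outnumbered, not cancelled. Retuning the growth assay won't reveal them, and I would set the mutation rate too low.

So no: normal growth doesn't confine resection to the tip. A subset of cells can carry hypermutable single-stranded DNA past 70 kb. My starting expectation, borrowed from one allele on one arm, is a fourfold increase near 50 kb and none by about 90 kb. I'll look for Ddc1 checkpoint foci in individual cells, then measure rates at 52 kb and beyond 90 kb against wild type, with at least twelve cultures per strain.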